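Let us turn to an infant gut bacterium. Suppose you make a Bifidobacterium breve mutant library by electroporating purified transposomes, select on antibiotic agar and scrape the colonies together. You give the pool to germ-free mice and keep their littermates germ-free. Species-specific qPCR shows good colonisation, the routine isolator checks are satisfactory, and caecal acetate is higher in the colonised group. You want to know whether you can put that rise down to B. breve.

With a pooled library, ask how the DNA got into the cells. When it arrives by conjugation, a live E. coli donor has been mixed with the recipient. That donor usually resists the selecting antibiotic, and it can survive even when you withhold the diaminopimelic acid it needs. It can then accompany the pool into the mice and make acetate, unseen by recipient-specific primers. In that setting you would test both the inoculum and the animals for it.

Our transposon, though, went in by electroporation. There was never a live donor in the preparation, so there is none to carry over, and you have no reason to add donor plating or a further counterselection.

Go ahead with the ordinary analysis. Compare acetate per gram of caecal contents between groups, allow for shared cages, and report the difference with its confidence interval and the B. breve load. You can attribute the rise to colonisation with the B. breve library.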